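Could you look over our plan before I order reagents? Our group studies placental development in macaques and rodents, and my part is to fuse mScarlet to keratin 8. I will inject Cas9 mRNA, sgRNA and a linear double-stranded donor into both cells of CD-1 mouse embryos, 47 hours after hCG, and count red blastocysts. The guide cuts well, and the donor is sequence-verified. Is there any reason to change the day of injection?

Keep the day you have chosen. I would move it for your group's macaque embryos, where knock-in appears to fall sharply after the first cleavage and zygotes are the better default. You are injecting mouse embryos, however, and their late 2-cell stage typically yields about twice as many knock-ins as the zygote stage. Your timing sits inside the recommended 45–48 hours after hCG. Go ahead with both blastomeres, using 100 ng/µl Cas9 mRNA, 50 ng/µl sgRNA and 100 ng/µl donor. Report red blastocysts per injected embryo, and confirm both junctions by sequencing.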